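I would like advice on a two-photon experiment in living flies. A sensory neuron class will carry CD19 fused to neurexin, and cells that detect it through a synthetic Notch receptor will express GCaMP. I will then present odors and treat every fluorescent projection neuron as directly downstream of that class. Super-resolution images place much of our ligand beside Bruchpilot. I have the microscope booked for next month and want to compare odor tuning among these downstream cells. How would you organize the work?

Spend the first crosses establishing which cells your ligand switches on. A neurexin fusion can sit beside Bruchpilot and still recruit projection neurons from unrelated glomeruli, most likely through ligand left on axons. Their odor responses would then masquerade as diversity among true partners. Sharper localization images will not resolve this.

Set up synaptobrevin and syndecan fusions alongside yours, since these are the better bets for selective tracing. Attach the CD19 ectodomain after synaptobrevin's transmembrane segment or to syndecan's amino terminus. Express a receptor with the neuroligin intracellular domain broadly among projection neurons, and temporarily replace GCaMP with a membrane-bound marker.

Trace the dendrites and tally uniglomerular cells outside your donor glomerulus, keeping multiglomerular cells apart. Record only with a ligand whose tally does not exceed that of driverless controls. If expected cells are absent, stain for tagged receptor. If you add a ligand copy, redo the tally.

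These anchors have not behaved alike in every lab, so recheck with your final GCaMP genotype. Use paired recordings or electron microscopy before calling a new connection direct.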